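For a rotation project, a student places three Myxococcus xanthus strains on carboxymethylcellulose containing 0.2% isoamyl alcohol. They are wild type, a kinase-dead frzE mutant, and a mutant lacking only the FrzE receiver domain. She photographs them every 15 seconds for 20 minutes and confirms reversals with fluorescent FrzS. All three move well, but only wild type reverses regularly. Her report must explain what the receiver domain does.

A quick reading would call the receiver a required activator, although it is an inhibitor. The two mutants can look alike for opposite reasons.

Question 1. How could losing an inhibitor eliminate reversals?

Switching does not necessarily level off as signal increases. Her dose already saturates the wild-type response, and removing the brake apparently pushes signaling beyond the range that supports reversals. The molecular mechanism remains unknown.

Question 2. Which measurements would separate the two mutants?

She should test every strain from zero to 0.2%, including 0.03% and several doses around 0.075%. The kinase-dead strain should stay low throughout. The receiver mutant should reverse more than wild type at low doses and then fall beneath it. She must find the crossover herself because it can move with conditions.

Question 3. How can she test whether the signal is excessive?

She should remove the amplifier FrzZ from the receiver mutant and return to 0.2%. Weakening an already inadequate signal should not help. Weakening an excessive one should restore reversals, to roughly the moderate rate of a strain lacking FrzZ alone.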